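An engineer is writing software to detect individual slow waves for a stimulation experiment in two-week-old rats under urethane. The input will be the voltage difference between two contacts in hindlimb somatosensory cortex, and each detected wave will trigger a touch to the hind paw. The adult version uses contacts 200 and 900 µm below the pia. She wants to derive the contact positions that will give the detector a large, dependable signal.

Delta waves arise from synaptic sinks and their return currents, so V(upper) − V(lower) is largest between opposite poles. Adult middle-layer sinks give reversal near 400 µm and peak negativity in layer V. At days 14–16, thickness is adult-like but those sinks are immature, leaving gradual reversal around 750–900 µm (layers IV–V) and peak negativity in VI.

Hence V(900 µm) is near zero and contributes little, and shortening the pair also misses the negative pole. Start with 200 and 1,500–1,600 µm. These estimates rest on limited evidence, so first verify opposite signs in several pups against a distant reference.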